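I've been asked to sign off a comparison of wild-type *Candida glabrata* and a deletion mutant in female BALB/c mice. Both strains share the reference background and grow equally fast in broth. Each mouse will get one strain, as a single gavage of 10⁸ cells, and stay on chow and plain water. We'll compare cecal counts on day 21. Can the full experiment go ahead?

A generally sickly mutant would be the obvious objection, but the matching growth rates argue against it.

What concerns me is a baseline borrowed from a different host. Whether an incomer survives among resident microbes can vary between settings, and a defect can't show unless the normal organism succeeds. If our BALB/c mice clear the wild type, both groups will read zero. We'd waste the animals and might call the gene dispensable.

That's only a suspicion for this mouse strain. Untreated C57BL/6J mice can hold about 10³ CFU/g in the cecum for three weeks, on evidence from one facility, while other labs see loss within days. Since the difference is unexplained, I can't predict our outcome.

Before signing, I want several cages given wild type alone on plain water, with saline controls housed apart. We'll plate stool twice weekly and the cecum on day 21. Spreading 0.1 mL undiluted from 50 mg in 1 mL detects 200 CFU/g, and we'll add plates if colonies are sparse. If most mice plateau and remain positive, with clean controls, the comparison can proceed, reporting the fraction still colonized as well as the burden.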